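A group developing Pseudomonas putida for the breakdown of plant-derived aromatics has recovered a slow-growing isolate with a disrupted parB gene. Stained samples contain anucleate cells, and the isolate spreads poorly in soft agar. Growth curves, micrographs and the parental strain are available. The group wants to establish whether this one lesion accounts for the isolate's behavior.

Partition genes call for care in choosing a rescue experiment. The customary test adds a good copy and verifies the protein by Western blot. In the related species P. aeruginosa, however, a parB mutant with an integrated copy can show normal-looking ParA and ParB levels and still produce anucleate cells and move poorly. Sensitivity to protein balance is suspected, though unproven. That evidence is narrow and may not extend to P. putida, but repair of the native locus is informative either way.

Begin with a nonreplicating vector containing the intact gene, homology on both sides of the lesion, and a counterselectable marker such as sacB. Select a single crossover and save the strain. Continue even if it looks as sick as the mutant. Select the second crossover, then establish by PCR and sequencing that only one wild-type locus remains, with no vector. This resolved strain carries the argument.

Next, culture the parent, isolate, integrant and repaired strain in the same medium and harvest at the same growth phase, because both affect anucleate frequency. About 1,000 cells will reveal a defect of a few percent. Use at least 5,000 to support full recovery. If none of N cells is empty, report a 95% upper bound of about 3/N. Record growth and swimming separately, along with swarming if the parent swarms. Blot for both partners and compare ParB foci by immunofluorescence, taking your own parent as the standard.

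If repair restores the traits, the cause lies in the replaced region, whatever the integrant did. If the integrant also recovers, ordinary complementation works with that design in your strain. If verified repair fails, look for another mutation. Finally, repair also reverses effects on neighboring genes and ParA. To separate loss of ParB from loss of its partner, examine a partial deletion that preserves ParA. Retaining the first 90 residues serves in P. aeruginosa, but needs checking by blot here.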